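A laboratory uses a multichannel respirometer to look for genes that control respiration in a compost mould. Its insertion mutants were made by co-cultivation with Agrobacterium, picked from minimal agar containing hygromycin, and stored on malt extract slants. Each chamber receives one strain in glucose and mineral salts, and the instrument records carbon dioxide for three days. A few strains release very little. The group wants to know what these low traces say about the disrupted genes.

Carbon dioxide output equals biomass times respiration per unit biomass, so a mutant lacking an essential nutrient reads low. Such auxotrophs can survive minimal selection, possibly fed by neighbouring hyphae and bacteria, although that explanation is unproven.

Among N strains with auxotroph frequency f, each scoring with probability p, there are Nfp auxotrophic hits. Dividing by all Nh hits, where h is the hit rate, gives fp/h. Here p approaches one, so keeping one strain per hundred concentrates auxotrophs about a hundredfold.

Before blaming respiration, spot washed, bacteria-free spores from single-spore cultures separately on rich, minimal and supplemented minimal agar, including the parent. Rescue by a nutrient confirms a requirement.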